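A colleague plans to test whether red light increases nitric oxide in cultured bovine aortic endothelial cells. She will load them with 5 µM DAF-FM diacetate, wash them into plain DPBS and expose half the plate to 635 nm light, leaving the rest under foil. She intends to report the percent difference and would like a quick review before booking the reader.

The foil controls are right, but a single unfueled buffer could hide a response. In hTERT-RPE cells, this signal climbs after red light with pyruvate present, stays level with no substrate and drops with succinate. Resting fluorescence is also about three times lower without substrate and six times lower with succinate. Whether endothelial cells share this behavior is an open question, which she can check on one plate.

She should make DPBS with 8 mM sodium pyruvate her provisional buffer and run plain DPBS and any preferred fuel alongside it. Each needs exposed wells, covered wells and cell-free wells with free DAF-FM. She should read at the end of exposure and an hour afterward, checking raw differences against the scatter of covered replicates, since dim baselines exaggerate percentages.

A similar shift without cells calls for an independent nitric oxide assay, as does a claim about nitric oxide itself. If nothing rises, she should check loading and dose. I recommend keeping her preferred fuel if it gives a cell-dependent rise, and adopting pyruvate if only pyruvate does.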